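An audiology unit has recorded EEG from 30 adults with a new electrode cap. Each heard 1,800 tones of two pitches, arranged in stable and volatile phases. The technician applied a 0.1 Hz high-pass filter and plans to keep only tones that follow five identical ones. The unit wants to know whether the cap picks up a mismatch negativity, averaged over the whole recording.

**Question 1. When does requiring five identical predecessors cause trouble?**

It causes trouble when mismatch is compared between phases in lightly filtered recordings of about this length. Only some 50 to 60 trials remain per tone type and phase. The phase difference is smaller than the overall response and has about twice its measurement error, so it can be missed. Requiring only two predecessors then helps by roughly doubling the trials.

**Question 2. Does that concern apply to this unit?**

It does not, because the unit wants the average over the whole recording. Pooling phases supplies roughly 100 to 120 trials per tone type before artefact rejection. That is ample for the overall mismatch negativity, and five repetitions establish a strong expectation for the deviant to violate.

**Question 3. How should the technician proceed?**

The technician should keep the five-tone rule, reject artefacts and subtract each person's average standard from their average deviant. The mean amplitude at prespecified frontocentral electrodes and latencies can then be tested against zero across participants and reported with a confidence interval.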